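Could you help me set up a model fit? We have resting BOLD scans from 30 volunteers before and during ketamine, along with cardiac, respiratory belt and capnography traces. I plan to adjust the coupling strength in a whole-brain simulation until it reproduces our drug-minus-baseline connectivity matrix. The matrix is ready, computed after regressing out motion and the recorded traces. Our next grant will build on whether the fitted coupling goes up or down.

Rebuild your target matrix with spatial independent component analysis (ICA) denoising before fitting anything. Under ketamine, a matrix dominated by increases after physiological or tissue regression can become dominated by decreases once ICA noise is removed. Recorded traces miss some structured artefacts, and your simulation could absorb those as coupling.

1. Decompose each run, label noise with FIX, and review the labels in both states.
2. Remove those time courses jointly with 24 motion terms and your physiological regressors, high-passing data and regressors at 0.01 Hz.
3. Make comparison matrices using only physiology, only white matter and cerebrospinal fluid, and only ICA, retaining motion throughout.
4. Make a control matrix from the tissue model plus phase-randomised copies of the ICA and physiological regressors, each with |r| < 0.1 against its source. If it resembles the ICA matrix, regressor count may be responsible.
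5. Express each target as atanh(r_drug) − atanh(r_baseline) and fit them all.

Lead with the combined fit, recognising that ICA may discard neural signal too. If the fitted change switches sign between targets, the grant should call it pipeline-dependent.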